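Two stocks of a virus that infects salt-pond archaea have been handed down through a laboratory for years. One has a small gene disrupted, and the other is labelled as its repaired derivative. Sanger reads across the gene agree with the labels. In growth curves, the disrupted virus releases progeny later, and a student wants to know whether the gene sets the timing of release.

Write each genome as ancestor + target allele + changes acquired along the way. Subtracting one from the other leaves the target allele alone only if the acquired changes match. But every plaque pick can fix a variant, every passage can add one, and every handover can swap a tube. Correctly labelled alleles can therefore hide a dozen or more protein-altering differences, even in a careful laboratory. Local Sanger reads miss them, and repeated growth curves reproduce their effects.

It follows that the acquired changes must be measured. Sequence both working stocks end to end, with the ancestor if it survives, and align them to one reference. List all changes, including large deletions and foreign DNA, with coding effects and frequencies (variant reads divided by total reads at the site).

If the lists match outside the gene, assign the delay to the disruption, which may also affect adjacent genes. If they differ, the cause remains open, so remake the pair from a single clone, sequence it, and measure again.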